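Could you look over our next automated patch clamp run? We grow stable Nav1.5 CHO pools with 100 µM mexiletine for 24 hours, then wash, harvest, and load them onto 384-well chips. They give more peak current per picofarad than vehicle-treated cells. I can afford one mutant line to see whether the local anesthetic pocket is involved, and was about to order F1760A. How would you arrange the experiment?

What stands out is that your current goes up after a day's treatment and washout. Order Y1767A instead. F1760 governs immediate block, but F1760A still gains current with mexiletine, which could make you dismiss the pocket. Y1767A loses that gain.

Put both lines, each pretreated with drug or vehicle, on every chip. Use roughly 15 mM external sodium and verify full availability around −140 mV. Across independent cultures, test the line-by-treatment interaction, nesting wells within cultures. Enhancement confined to wild type would favor a binding requirement, although altered folding or gating remains possible.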